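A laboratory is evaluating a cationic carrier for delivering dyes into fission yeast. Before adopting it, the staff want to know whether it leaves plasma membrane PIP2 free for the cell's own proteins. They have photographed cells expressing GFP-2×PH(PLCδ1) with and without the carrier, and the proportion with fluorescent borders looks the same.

Border fluorescence reflects probe-bound PIP2. A tight probe may retain its share while a carrier occupies lipid that native proteins need. Identical images therefore cannot clear the carrier. With less PIP2 to share, further losses should become visible.

It follows that you should express a weak PIP2-consuming enzyme, confirm partial labeling, and compare carrier effects against an inactive-enzyme control. Greater losses of labeling and growth with active enzyme support reduced availability. This reasoning comes from neomycin in budding yeast, where myristoylated p110α suits imaging and soluble p110α suits growth, so verify their strengths in your species.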